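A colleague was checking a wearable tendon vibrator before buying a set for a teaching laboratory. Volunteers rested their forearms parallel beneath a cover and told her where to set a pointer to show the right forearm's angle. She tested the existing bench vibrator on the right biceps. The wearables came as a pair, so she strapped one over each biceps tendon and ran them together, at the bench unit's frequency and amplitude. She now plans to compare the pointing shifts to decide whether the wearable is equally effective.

The usual approach is to credit any difference in illusion to the device on the judged arm. Its flaw here is that the stimulation of the other arm changed too. When the forearms are aligned, adding vibration on the left shrinks the right arm's illusion by around a fifth, probably because position sense partly reflects the difference between the arms' spindle signals. An equally good wearable could therefore look 2–3° worse.

Above all, she should compare the devices with the left arm treated identically, preferably unvibrated and rotated outward about 90° at the same elevation.

To learn how much the second wearable mattered, she should keep one running on the right and test four conditions: left forearm parallel or outward, each with its vibrator on or off. Each needs at least three repeats in random order. A trial starts with a three-second flexor contraction of both arms at the test angle, at 30–50% effort. She then records a baseline, applies 70–80 Hz at about 1 mm for 30 seconds, and records a judgement with vibration still running. The illusion outlasts the stimulus, so the next trial must wait for baseline recovery.

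With angles measured above horizontal, baseline minus vibrated judgement gives the illusion. One-arm minus two-arm illusion gives each volunteer's reduction in each posture. A repeated-measures posture-by-vibration interaction tests whether the parallel reduction is greater. Pilot variability in those paired differences tells her how many volunteers she needs to detect 2°.

Two controls finish the job. Judgements of the vibrated left arm should show similar illusions in both postures, suggesting that the stimulus survived rotation. Also, after a judgement with both parallel arms vibrating, stopping the left unit for 30 seconds should give about 3° more extension than leaving it on.

The evidence behind these figures is narrow, so she should retest instead of simply adding a correction.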